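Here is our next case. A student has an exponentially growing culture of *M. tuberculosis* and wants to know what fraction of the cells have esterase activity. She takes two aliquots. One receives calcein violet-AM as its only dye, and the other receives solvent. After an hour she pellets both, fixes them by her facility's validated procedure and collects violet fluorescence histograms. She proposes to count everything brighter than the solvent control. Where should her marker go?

Live mycobacteria pick up some background fluorescence when Sytox green is present. In a two-dye assay, therefore, a green boundary taken from unstained cells can slice through the healthy population, and people wrongly blame the shortfall on fixation. But look at what went into her tube. She added only calcein, so she has no Sytox boundary to misplace. Her plan is right. She should put the marker just above the unstained peak and report the percentage beyond it. Calcein loads well and survives formaldehyde, so that percentage needs no correction.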